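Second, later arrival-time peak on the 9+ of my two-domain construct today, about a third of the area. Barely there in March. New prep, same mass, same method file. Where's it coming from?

My best bet is that some of the 9+ is unfolding on its way into the mobility cell, perhaps by the domains separating. The same method file does not guarantee the same tip, spray voltage or pressures, and one charge state can sit right at its unfolding threshold. Drop the cone and trap voltages by 10 to 20 V where there is room, lower the trap bias a little, and use a fresh tip at minimum spray voltage. If the late peak shrinks, it is activation. Compare the pressure readbacks with March too.

Next is the solution, since lower ionic strength or a shifted pH can favour an open form, usually with more high charge states. If the construct has disordered regions of opposite charge, stronger buffer or leftover salt might open it instead, by screening their attraction. Exchange again into fresh ammonium acetate at the March concentration and check the pH.

Third, the prep may contain a misfolded or disulfide-scrambled population of the same mass. Suspect that if the peak survives gentle settings and fresh buffer, and try size exclusion or a fresh, unfrozen prep. An 18+ dimer shares the m/z but usually arrives earlier.

The quickest deciding test is to run a March aliquot and the new prep back to back in the same buffer. If both show the peak, look at the instrument or buffer, and if only the new one does, it is the prep. Without old material, use a familiar standard.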